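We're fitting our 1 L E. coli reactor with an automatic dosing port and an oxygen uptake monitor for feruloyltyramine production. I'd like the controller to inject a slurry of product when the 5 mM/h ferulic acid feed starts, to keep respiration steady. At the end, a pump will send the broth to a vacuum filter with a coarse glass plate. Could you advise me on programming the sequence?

Leave the slurry injection out. Seeds remove the dissolved-product spike, but respiration falls anyway, and you should expect a more easily blocked plate with no added titer. Program the feed to continue through the early dip, which should pass within about five hours, and send the broth to the filter directly at harvest. Support for the clogging effect is modest, so you can check by harvesting seeded and unseeded cultures together and immediately timing equal volumes through identical plates. Keep the port disabled unless seeded broth both filters well and gives more product.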